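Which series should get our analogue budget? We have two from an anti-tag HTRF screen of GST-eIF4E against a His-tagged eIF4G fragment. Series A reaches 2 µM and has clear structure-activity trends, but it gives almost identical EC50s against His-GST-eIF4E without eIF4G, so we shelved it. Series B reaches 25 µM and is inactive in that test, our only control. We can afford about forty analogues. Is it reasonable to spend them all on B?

Hold the order, because you have not yet shown that A is an artefact. Your control includes eIF4E itself, and one binding event could lower both signals with the same potency. A ligand might, for example, alter energy transfer between fusions paired through GST, although that explanation is unproven.

The deciding experiment uses His-GST with no eIF4E attached. Adjust His-GST-eIF4E to give the primary assay's signal, use His-GST at that concentration, and keep antibodies and buffer identical. Titrate members of both series through all three assays, watching the donor channel for optical effects.

If A suppresses His-GST at around its primary potency, shelve it for good. If His-GST stays flat, measure both series against GST-free eIF4E by thermophoresis or SPR. This is essential, because the pattern's predictive value is unknown and protein aggregation or unfolding could mimic it. B's clean control does not establish eIF4E binding either.

Fund the series that binds and reduces native eIF4G co-immunoprecipitation, normalised to recovered eIF4E, and then check its activity in cells.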